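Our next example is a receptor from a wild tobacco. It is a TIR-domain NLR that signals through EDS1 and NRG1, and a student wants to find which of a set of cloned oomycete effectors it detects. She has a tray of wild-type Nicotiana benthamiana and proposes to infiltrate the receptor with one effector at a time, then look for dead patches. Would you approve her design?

You should. Remember when wild-type plants mislead us. An NRC-dependent sensor from another species can set off the resident NRC helpers with no effector, and turning down its promoter may not help. For such a sensor, we use nrc2/3/4 plants and supply a donor NRC that we have shown to be quiet with it.

Now look at her receptor. It works through EDS1 and NRG1, a separate pathway from the NRCs, and her plants already have both proteins. Exchanging NRCs would gain her nothing.

So she goes ahead with her tray. She mixes receptor and effector strains, starting at an OD600 of 0.2, and scores at about three days. She includes receptor plus empty vector, as she would for any receptor, along with each effector alone and a known pair to show that the leaves respond. She repeats the hits on fresh plants and checks that they give no death with an unrelated receptor. That establishes recognition. To claim resistance, she will still need to infect stable transformants.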